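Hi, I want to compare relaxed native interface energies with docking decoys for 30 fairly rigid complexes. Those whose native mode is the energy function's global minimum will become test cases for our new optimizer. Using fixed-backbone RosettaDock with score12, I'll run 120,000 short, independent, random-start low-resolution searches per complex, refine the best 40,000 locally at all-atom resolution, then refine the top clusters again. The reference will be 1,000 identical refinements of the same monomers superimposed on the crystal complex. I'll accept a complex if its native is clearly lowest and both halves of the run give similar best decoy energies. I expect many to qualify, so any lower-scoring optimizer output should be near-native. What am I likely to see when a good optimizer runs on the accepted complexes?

The plan depends on whether failing to find a lower decoy shows that none exists. Backbone rigidity is a limited concern, since the complexes are fairly rigid and both arms use the same monomers. Inaccuracy in score12 is not itself an objection either, as the screen is meant to remove the cases it gets wrong. The identical refinement protocol also makes individual scores comparable.

The effort per binding mode, however, is very unequal. The native receives 1,000 refinements starting in the right place. The decoys share 40,000 across a six-dimensional space. A rough allowance of 100 patches on each partner and 30 twist angles already gives 300,000 arrangements, so most competing modes get one imperfect attempt or none. All-atom wells are narrow, and a small displacement or a wrong rotamer can hide much of their depth. The low-resolution filter may also discard poses that score well only after packing. Refining the top clusters helps those that already look good, but cannot rescue those that were missed. You are therefore comparing something near the bottom of the native well with the upper slopes of many alternatives.

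Would agreement between halves expose this? Both halves share the same filter and shallow search, so they can agree on the best easily reached energy while both missing rare, deeper wells. That establishes reproducibility without bounding the global minimum. A very large native gap offers some protection, but a good optimizer is built to find precisely what this search misses.

I would therefore expect it to find poses far from the native that score below your relaxed reference in some accepted complexes, quite possibly many, although the fraction cannot be predicted. Others should show modest improvements within the native funnel. The distant solutions would reflect successful optimization of an imperfect energy function.

I recommend treating acceptance as provisional. Run the optimizer from both native and random starts, refine its best distant poses as intensively as the native, and retain only complexes whose lowest-energy structure remains near-native by RMSD.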